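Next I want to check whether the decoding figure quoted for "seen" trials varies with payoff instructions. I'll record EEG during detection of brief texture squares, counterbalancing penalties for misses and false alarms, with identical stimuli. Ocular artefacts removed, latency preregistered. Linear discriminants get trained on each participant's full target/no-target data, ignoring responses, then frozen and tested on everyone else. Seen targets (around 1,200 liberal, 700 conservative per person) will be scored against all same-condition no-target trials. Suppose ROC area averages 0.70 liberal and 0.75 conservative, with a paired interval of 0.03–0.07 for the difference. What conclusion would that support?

Let's draw two overlapping distributions of internal evidence, target and no-target, with a movable line for saying "seen". Under conservative payoffs we move the line right, keeping about 700 stronger targets instead of 1,200. If the EEG score tracks that evidence, seen-trial ROC area rises even with sensory processing unchanged. Selection could plausibly supply the whole 0.05. That would undermine a claim of improved perception, but we are asking whether the quoted figure depends on instructions, and selection is one way it can.

Could the analysis manufacture the difference? Unequal trial counts affect the precision of ROC area without shifting its expected value. Our decoders ignore responses during training and are frozen and tested on other people, so neither condition gets its own fit. Using all no-target trials also avoids selecting the comparison class by response.

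We can therefore conclude that seen-trial decoding varies with payoff instructions, being about 0.05 higher (0.03–0.07) under conservative ones despite identical stimuli. The figure is not a criterion-independent measure of awareness and should be quoted with the instructions and the hit and false-alarm rates. The likeliest explanation is a change in which trials get called seen, and the result alone does not show stronger neural representation or experience.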